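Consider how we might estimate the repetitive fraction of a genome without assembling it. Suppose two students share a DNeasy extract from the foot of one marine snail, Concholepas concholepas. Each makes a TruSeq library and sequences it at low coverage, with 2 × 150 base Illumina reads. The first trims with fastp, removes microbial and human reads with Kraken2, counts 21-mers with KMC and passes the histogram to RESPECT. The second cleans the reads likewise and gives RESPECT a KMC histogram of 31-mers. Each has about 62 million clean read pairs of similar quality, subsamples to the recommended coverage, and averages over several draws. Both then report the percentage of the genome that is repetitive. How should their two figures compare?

Each student has about 19 Gb of sequence, roughly six- to ninefold coverage if the genome is 2–3 Gb, so both have enough to subsample. RESPECT infers how often each exact word occurs in the genome, which makes word length part of the definition of a repeat.

Chance matches hardly matter. There are about 2 × 10¹² strand-independent 21-mers, so only roughly 0.1% of positions would match accidentally. Sequencing error, at perhaps 0.3% per base, spoils about 6% of 21-mers and 9% of 31-mers, but RESPECT models this.

Divergence between repeat copies matters much more. Two copies differing at 5% of sites share about 34% of their 21-mers but only 20% of their 31-mers. At 10% divergence, the figures are 11% and 4%. Young or extremely abundant families saturate, with nearly every word finding a partner at either length. Older, smaller families do not: with ten other copies at 10% divergence, roughly 70% of 21-mers find a match against 30% of 31-mers, treating matches as independent. If such families occupy just a fifth of the genome, the gap is about eight percentage points. A large snail genome probably holds plenty of these decayed repeats, and averaging draws cannot remove the difference.

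The first student's 21-mer figure should therefore be distinctly higher, by roughly 5–15 percentage points, depending on the ages and sizes of the repeat families. Neither student need have made a mistake. Each should report the word length with the estimate, and they should rerun at the same length to compare their libraries.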